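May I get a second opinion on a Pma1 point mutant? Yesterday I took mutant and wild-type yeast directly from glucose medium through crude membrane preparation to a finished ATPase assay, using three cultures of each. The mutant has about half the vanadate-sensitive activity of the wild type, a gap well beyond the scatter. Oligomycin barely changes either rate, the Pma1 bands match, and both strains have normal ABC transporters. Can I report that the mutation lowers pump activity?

Vanadate-sensitive activity in crude membranes combines Pma1 with an oligomycin-sensitive background, so its meaning depends on how much active pump survives handling. Withholding glucose removes roughly four fifths of Pma1 activity, and freezer storage removes about half, even in glycerol. After both, the background may be all you measure.

Your cells came directly from glucose and were assayed the same day, so those losses do not arise. The slight oligomycin response agrees with that. You can read the result in the ordinary way.

For each culture, subtract the rate with vanadate from the total rate and express the difference per milligram of protein. Since you have the oligomycin readings, deduct the small drop that inhibitor causes, which will barely move the answer. Then compare the strains, treating each culture as one replicate, and give the ratio with its uncertainty.

Report that the mutant has about half the Pma1 ATPase activity at similar protein abundance under your assay conditions. State the harvest and assay timing in your methods. You do not need new preparations.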